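An RNA hairpin with no target in the fly can still activate the energy sensor AMPK in neurons, possibly by engaging the silencing machinery. Against flies expressing no hairpin, a knockdown therefore looks gene-specific. In general, a tool's own effects get assigned to its target whenever the control lacks the tool.

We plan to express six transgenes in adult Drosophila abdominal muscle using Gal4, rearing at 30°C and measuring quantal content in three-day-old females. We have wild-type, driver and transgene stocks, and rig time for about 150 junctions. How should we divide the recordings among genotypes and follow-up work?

The allocation depends on the baseline, and the parts match as follows.

| Silencing experiment | Muscle experiment |
|---|---|
| Expressing any hairpin | Carrying the driver |
| Loss of one gene | Action of one transgene |
| Non-targeting hairpin | Driver-only control |

Spending all control recordings on wild type could produce six false hits. In adults this is only a suspicion, so first compare driver heterozygotes with wild type.

In larvae at 30°C, a muscle driver can reduce quantal size by 35–40% and increase quantal content by about 50%, through an unknown mechanism. Requiring a difference from both controls then loses transgenes that bring release back to wild-type levels. Put driver controls in every batch, test each transgene against them, and use driverless animals to check offset and leak. Heat with impaired receptors can also stop larval compensation, so reserve recordings for repeating release phenotypes at 25°C, with expression confirmed.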